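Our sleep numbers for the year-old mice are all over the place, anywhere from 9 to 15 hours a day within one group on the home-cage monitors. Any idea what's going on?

I'd suspect the measurement first. Mice typically sleep around 10 to 13 hours a day, and a six-hour spread within one group is more than age alone usually explains. Assuming your monitors score sleep from immobility, these are the causes I'd check, in order.

1. Detection may differ between cages. Year-old mice vary a lot in size, and sensor height, deep bedding or a nest in a blind spot can hide small movements and inflate sleep. Vibration or a flickering sensor does the opposite. Standardize bedding and sensor position, then record the empty cages, which should show no activity.
2. Quiet wakefulness may be counted as sleep. Heavy, sedentary mice can sit, groom or eat without registering. Plot sleep against body weight, and compare an hour or two of video from each light phase with the scoring. The common 40-second rule was validated mainly in young adults, so it may fit yours less well.
3. The recording may be too short or too early. Newly isolated mice can take days to settle. Allow at least three days, then average four or more full days, leaving out cage changes. Check that data gaps aren't scored as sleep.
4. Some animals may really differ. Dermatitis or stereotypic circling can reduce sleep, while illness or sore joints increase immobility. Examine the extremes and review their weight trends, and separate the sexes if the group is mixed.

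The quickest test is to swap the two highest and two lowest sleepers between monitors for three days, keeping each in its own cage. If the odd values stay with the monitor, it's the hardware or rack position. If they follow the mouse, check its nest, video and health. If they jump around from day to day, record longer and look for room disturbances.

If stable differences remain in healthy mice, use each animal as its own baseline where possible, and confirm a subset by EEG if absolute sleep time matters.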